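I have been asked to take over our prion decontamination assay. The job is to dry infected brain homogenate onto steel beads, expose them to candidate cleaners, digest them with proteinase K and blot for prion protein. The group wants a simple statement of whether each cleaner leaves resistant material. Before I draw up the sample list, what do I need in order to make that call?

My instinct is to look for a core about 6–8 kDa smaller, but that could make me throw away true positives. With RML6 air-dried on 316L beads and probed with POM1, the surviving bands weaken and stay where they were. Beads coated that way transmit disease to mice. Other combinations may or may not shift, so I need evidence that does not depend on size.

That means uninfected beads sharing every drying, washing and cleaning step. My first blot, under our normal containment, will hold both bead sets and both free homogenates, each with and without protease. I want a strong uninfected bead signal that digestion erases, and a shift in the undried infected homogenate. If either is missing, I will adjust and repeat. Blank infected beads at this stage would send me back to coating and recovery.

Later, I must not describe an empty lane as proof that infectivity is gone. Whenever the two controls pass, I will record any prion protein persisting on infected beads as contamination, regardless of its position.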